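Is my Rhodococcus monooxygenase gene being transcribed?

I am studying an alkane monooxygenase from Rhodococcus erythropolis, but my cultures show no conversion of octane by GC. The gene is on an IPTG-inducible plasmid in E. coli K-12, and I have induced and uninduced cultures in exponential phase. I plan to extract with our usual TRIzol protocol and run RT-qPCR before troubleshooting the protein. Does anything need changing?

Best answer: Rejecting TRIzol on seeing the name Rhodococcus would confuse the source of the gene with the cell being opened. Extraction is troublesome when the cells themselves are Rhodococcus or Gordonia, with their mycolic acid envelopes. Those call for an hour in 40 mg/mL lysozyme at 37 °C, without detergent, and then a silica column. Your host is E. coli K-12, which has no such envelope, and carrying this gene will not give it one.

Go ahead with your normal protocol. Harvest quickly, lyse in TRIzol, separate with chloroform, precipitate with isopropanol and wash with 75% ethanol. Check purity and ribosomal bands as you always would. Use DNase thoroughly and run minus-RT reactions, since leftover plasmid will amplify just like your cDNA. Then compare induced and uninduced cultures against validated host reference genes.

If the transcript is plentiful, move on to whether the protein is made and folded, and whether it has the electron transfer partners it needs.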